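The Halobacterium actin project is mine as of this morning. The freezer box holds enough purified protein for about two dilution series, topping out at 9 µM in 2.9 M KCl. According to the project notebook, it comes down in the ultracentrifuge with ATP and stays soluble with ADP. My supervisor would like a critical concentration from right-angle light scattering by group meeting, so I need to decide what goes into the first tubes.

I should try 9 µM with and without 17.6% PEG 8000 before committing to a series. Pelleting does not guarantee visible scattering for such actins, and ATP alone could waste half my stock on baseline readings. If PEG proves necessary, with ADP controls quiet and no salt crystals, I will include it in every dilution. After three hours with MgATP at 37 °C, I will subtract PEG blanks and locate where intensity starts climbing with concentration. With only one protein as precedent, I will check that apparent threshold against pelleting done without PEG.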